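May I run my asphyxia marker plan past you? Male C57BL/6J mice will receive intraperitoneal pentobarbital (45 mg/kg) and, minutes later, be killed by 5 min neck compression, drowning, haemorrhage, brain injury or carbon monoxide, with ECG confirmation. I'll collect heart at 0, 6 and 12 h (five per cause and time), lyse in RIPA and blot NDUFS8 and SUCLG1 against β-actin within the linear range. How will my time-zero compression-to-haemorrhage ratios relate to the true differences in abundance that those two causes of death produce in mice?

With blots in the linear range, your ratios should track the real relative abundances. Could the pentobarbital distort them, though? Barbiturates can inhibit complex I, which contains NDUFS8, but that affects activity, and you're measuring amount. The drug would have to change protein levels within minutes, and do so differently between groups. These mitochondrial proteins turn over across days or longer in heart, and both groups get the same dose, so I'd let that go. Your time-zero ratios should reflect the true compression-to-haemorrhage differences, within ordinary blot and animal variation, including a ratio near one wherever the two deaths leave a protein equally abundant.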